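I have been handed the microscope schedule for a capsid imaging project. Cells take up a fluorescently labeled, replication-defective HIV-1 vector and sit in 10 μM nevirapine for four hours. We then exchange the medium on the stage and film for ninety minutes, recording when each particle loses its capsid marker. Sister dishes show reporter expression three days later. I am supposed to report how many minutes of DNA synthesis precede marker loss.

A quick answer would count every minute since the exchange as synthesis time, including time the particles spent still inhibited. After this dose and duration, I should expect cDNA to stay flat or creep upward, possibly for the whole movie. Reporter expression on day three only tells me that some particles eventually finished.

So I need a recovery curve first, using the same dishes and the same on-stage exchange. I will set up untreated, pulsed and continuously drugged dishes, and measure early and late cDNA at exchange, every hour and the next morning. All values go on one untreated scale. I want to see pulsed dishes promptly separate from the drugged ones, with a slope comparable to the untreated initial rise.

The evidence for slow recovery is thin, and our cells may do better. If they lag, I will try extra washes, less drug and a shorter hold, then measure again. Meanwhile, my axis will read "minutes since medium exchange," and I will make no claim about synthesis time.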